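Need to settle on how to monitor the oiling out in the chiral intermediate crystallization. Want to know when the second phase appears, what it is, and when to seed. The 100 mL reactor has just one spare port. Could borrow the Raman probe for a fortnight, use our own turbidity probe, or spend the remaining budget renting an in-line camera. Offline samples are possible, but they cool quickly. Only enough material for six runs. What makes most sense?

I'd rent the camera and give it the port. It shows when the second phase appears and usually whether it is droplets or crystals, which is what determines your seeding point. Turbidity can't reliably distinguish them, and Raman may struggle because oil and dissolved material look similar. Confirm the probe's fit and solvent compatibility before paying.

Use the first run to find the clear point and oiling temperature, cooling at about 0.2 °C/min and reheating to repeat if the compound is chemically and chirally stable. Use the second to map lower concentrations by successive dilution. Spend three on seeding, starting with 1 to 2 wt% of enantiopure seed midway between saturation and oiling, with an hour's hold before slow cooling. Keep the last for confirmation. If there is no usable gap, dilute or change the solvent ratio.

For composition, stop stirring, let the oil settle at temperature, and sample each layer with a prewarmed syringe straight into diluent for assay and chiral HPLC. Cooling then no longer matters. Droplets can sometimes crystallize while staying round, so check fresh and aged ones between crossed polars on a slide held at reactor temperature. Check filtered crystals offline for form.

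Raman is the better choice if competing crystal forms are the main concern. If the camera won't fit, use turbidity and film through the reactor wall.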